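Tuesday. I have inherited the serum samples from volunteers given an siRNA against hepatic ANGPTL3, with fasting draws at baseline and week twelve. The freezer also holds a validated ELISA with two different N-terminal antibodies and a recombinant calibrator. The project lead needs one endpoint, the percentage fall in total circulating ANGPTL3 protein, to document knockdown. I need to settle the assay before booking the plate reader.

I will run each volunteer's paired samples on one plate with the existing ELISA. Its counting of both monomers and trimers would trouble me if I were estimating endothelial lipase inhibition, since only trimers appear active and serum seems to hold mostly monomer. Then I would need the same antibody for capture and detection. But the endpoint is total protein, so monomers belong in the count. I will include the usual controls, calculate 100 × (1 − week twelve/baseline) for each person, and report that as the reduction in total ANGPTL3.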